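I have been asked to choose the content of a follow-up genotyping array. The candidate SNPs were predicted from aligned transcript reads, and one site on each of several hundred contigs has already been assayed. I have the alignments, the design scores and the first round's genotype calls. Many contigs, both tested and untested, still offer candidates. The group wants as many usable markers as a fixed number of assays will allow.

My first instinct is to sort by design score and drop every contig that disappointed us. But that lumps together two outcomes with different implications. A failed assay probably hit an intron or an unseen variant under an oligo, which says little about a site further along. A working assay that found no variation calls the reads into question, and the same errors or rare haplotype may underlie the contig's other predictions.

What I need to maximise is yield: the fraction of assays that work, multiplied by the fraction of those that are polymorphic.

First, I will label each old result as failed, monomorphic, polymorphic or probably paralogous, using observed heterozygosity above about 0.9 to flag the last group.

Second, I will fill the array from untried and failed contigs on equal terms, placing new oligos away from those that failed.

Third, I will leave monomorphic contigs until last, even when their scores are excellent. This is the choice that matters most. If ordinary candidates cost two assays per marker, any essential genes in this group will cost about three.

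Fourth, I will prefer sites with more than two minor-allele reads, ideally from separate individuals. That cutoff is sensible but unproven, and it tilts the panel towards common alleles.

Fifth, I will apply the same standards to colleagues' favourite genes, since biological interest does not make a SNP real.

For the forecast, I will use our first-round yield for untried and failed contigs, and two-thirds of it for monomorphic ones. The evidence is thin and the mechanism inferred, so after a pilot I will calculate both component rates per category, with binomial confidence intervals, and rerank if needed.

Short exons or very dense polymorphism could make failures recur. I should also check who was genotyped, because a small or distant sample could make real SNPs look invariant.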